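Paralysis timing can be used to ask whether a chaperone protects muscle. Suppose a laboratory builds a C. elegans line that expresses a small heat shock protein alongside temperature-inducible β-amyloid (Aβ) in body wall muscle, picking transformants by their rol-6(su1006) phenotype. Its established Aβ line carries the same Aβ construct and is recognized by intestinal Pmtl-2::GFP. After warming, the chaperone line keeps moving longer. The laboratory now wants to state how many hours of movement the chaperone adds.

Subtracting one line's paralysis time from the other's would credit the chaperone with a delay that the marker may have supplied. Although Rollers move abnormally, they paralyze later than GFP-marked worms carrying the same Aβ construct. An inactive chaperone could therefore look protective here. The first step below matters most, because replication cannot repair a mismatched reference.

1. Obtain a Roller reference that expresses wild-type Aβ without the added chaperone, in the same temperature-sensitive smg-1 background. Rollers lacking Aβ will not serve, since they have no Aβ-induced paralysis to time.
2. Pilot the schedule. Move synchronized third-stage larvae from 16°C to 25°C and score every two hours, beginning 12 to 18 hours later. Pilot any GFP lines separately, starting at the early end.
3. Score three populations per genotype, totaling over 100 worms, in each of at least three runs.
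4. Plot the fraction not paralyzed and read the time to 50% paralysis, T50. Within each run, calculate T50(chaperone Roller) minus T50(reference Roller).
5. Immunoblot for Aβ about 24 hours after warming. Sum monomer and oligomer signals over the whole lane and normalize to loading, because weaker expression also delays paralysis.
6. Where possible, repeat with an independent pair of GFP-marked lines. A true benefit should keep its direction.

The gap between the two Aβ-only lines, Roller minus GFP, should be positive, but it is not a correction to apply to other strains. Its cause is unknown, and the evidence comes from a few integrated strains in one laboratory, where copy number or integration site could have contributed. Measure the gap in your own lines, and base the chaperone claim on the pair that shares a marker.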